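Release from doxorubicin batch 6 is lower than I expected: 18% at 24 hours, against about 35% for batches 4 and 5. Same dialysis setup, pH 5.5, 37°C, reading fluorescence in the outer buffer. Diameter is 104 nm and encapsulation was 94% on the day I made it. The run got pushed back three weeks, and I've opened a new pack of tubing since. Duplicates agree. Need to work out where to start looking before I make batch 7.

I'll start with the new tubing, since a different cutoff or more drug adsorption would lower both duplicates equally. First I'll check the material, cutoff, width and soaking instructions against the old pack. Then I'll dialyse free doxorubicin under the same conditions, at roughly the amount I expect to be released, alongside old tubing if any remains. Most should cross within several hours, with about 90% or better total recovery. Slow passage or pink tubing means rinsing properly and retesting, or returning to the old product.

Next is the three-week wait, because my size and encapsulation figures need to describe the sample I actually ran. Simple leakage should raise early release, but if I removed free drug or the liposomes settled, I may have loaded less than I calculated. I'll repeat DLS and measure free and total drug now, lysing in acidified isopropanol because encapsulated doxorubicin self-quenches. If the total is low, recalculating may close the gap.

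Third is the medium and readout. I'll measure the buffer pH at 37°C, confirm the recipe, and read fresh standards in that buffer, protected from light. Ammonium salts in the medium speed release considerably, so a buffer substitution matters even at the same pH.

The quickest way to separate these is one overnight run with free drug, batch 6 and any remaining batch 5, lysing the bag contents at the end for a mass balance. Poor passage of free drug implicates the tubing, while both batches running low with a normal control suggests the medium or ageing. If only batch 6 is slow and the missing drug is still in the bag, I'll compare drug-to-lipid ratios, since heavier loading can slow release.

Batch 7 can wait for that result. If it's inconclusive, I'll keep the recipe unchanged, assay it fresh and at three weeks, and cross-check with a desalting column.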